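A DNA nanosphere fitted with a cholesterol anchor can bind less well to cells pretreated with an endocytosis inhibitor. The reason is unknown, but counting only internal particles then exaggerates the block of entry. The general hazard is that a drug aimed at a late step may also weaken its prerequisite.

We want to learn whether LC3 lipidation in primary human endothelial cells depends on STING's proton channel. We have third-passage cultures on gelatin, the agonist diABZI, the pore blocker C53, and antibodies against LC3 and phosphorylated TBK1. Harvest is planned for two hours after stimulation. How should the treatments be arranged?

| Role | Nanospheres | STING |
|---|---|---|
| Intended target | Entry | Proton flow |
| Prerequisite | Attachment | Travel through the Golgi |
| Readout needing care | Internal signal | Lipidation |

C53 added with agonist can confine STING to pre-Golgi puncta that still activate TBK1. Lost lipidation with intact phosphorylation would then overstate the evidence for the channel. Results vary across laboratories, so test for this in endothelial cells.

With nanospheres, you account for the lost prerequisite afterwards. Here, you can let it finish first.

- Give diABZI alone and stain STING with GM130 half-hourly for two hours.
- Add C53 when Golgi overlap peaks, before LC3 puncta emerge. Avoid pretreatment.
- Include agonist-only, C53-only and simultaneous-addition wells.
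- Confirm on parallel confocal coverslips that STING enters and exits the Golgi under delayed C53.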